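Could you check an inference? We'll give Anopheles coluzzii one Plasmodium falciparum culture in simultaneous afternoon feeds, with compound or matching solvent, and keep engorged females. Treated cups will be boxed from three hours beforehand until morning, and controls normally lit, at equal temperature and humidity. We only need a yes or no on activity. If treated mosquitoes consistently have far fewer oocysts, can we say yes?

Solvent toxicity is the obvious worry, but both groups receive the solvent.

Your groups are also housed differently, and a difference in housing can pass for a treatment effect. To do that, it must push the outcome in the direction you're claiming. In this mosquito, darkness around the feed raises oocyst prevalence and intensity for unknown reasons, despite matched timing and similar meals. Dark controls can therefore make a lit treatment look protective.

In your design, however, the treated cups are the dark ones. Lighting would tend to add oocysts there, so it could hide activity but wouldn't explain a reduction. Run the feeds as planned, compare prevalence and counts, and report a consistent fall as a yes.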